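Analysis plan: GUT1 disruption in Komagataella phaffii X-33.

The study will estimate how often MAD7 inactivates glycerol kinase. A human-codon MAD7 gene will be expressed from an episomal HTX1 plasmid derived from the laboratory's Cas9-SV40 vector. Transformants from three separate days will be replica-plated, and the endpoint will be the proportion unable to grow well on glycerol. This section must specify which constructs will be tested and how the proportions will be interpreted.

The primary construct should carry the host's Set7 nuclear localization signal at the MAD7 C-terminus, with the inherited SV40 version as comparator. In this system SV40 yields few or no mutants and Set7 yields far more, so testing SV40 alone would understate what MAD7 can do.

The coding sequence will be copied exactly from a human-codon version validated with Set7. If none is available, several will be compared and reported separately, because editing with Set7 spans roughly a fifth to nine-tenths of colonies across optimizations.

Both arms will share Inscripta's E. coli scaffold and one proven GUT1 guide with a TTTN PAM. Each day, 100 ng of each plasmid will be transformed in parallel. Efficiency will be the fraction of about 40 random colonies that grow poorly on 1% glycerol minimal plates but normally on YPD.

Two high values will mean that the tag is not limiting with this guide. Two low values will prompt examination of the coding sequence, scaffold and guide expression. If Set7 is far higher, it will be adopted for GUT1 editing.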